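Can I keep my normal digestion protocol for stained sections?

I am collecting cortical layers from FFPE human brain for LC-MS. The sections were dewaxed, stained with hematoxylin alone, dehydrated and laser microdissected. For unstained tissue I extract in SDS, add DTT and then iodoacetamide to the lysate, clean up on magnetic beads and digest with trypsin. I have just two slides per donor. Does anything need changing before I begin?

You can keep your protocol. Order matters with H&E sections, where reducing and alkylating before the bead clean-up can lose most of the peptide yield, probably through eosin. Those lysates need their proteins washed on beads first. Your slides received only hematoxylin, so there is no eosin present, and nuclear staining by itself is not known to cause that loss. Go ahead and extract in SDS, reduce with DTT and alkylate with iodoacetamide in the lysate, then bind, wash and digest just as you do for unstained cortex.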